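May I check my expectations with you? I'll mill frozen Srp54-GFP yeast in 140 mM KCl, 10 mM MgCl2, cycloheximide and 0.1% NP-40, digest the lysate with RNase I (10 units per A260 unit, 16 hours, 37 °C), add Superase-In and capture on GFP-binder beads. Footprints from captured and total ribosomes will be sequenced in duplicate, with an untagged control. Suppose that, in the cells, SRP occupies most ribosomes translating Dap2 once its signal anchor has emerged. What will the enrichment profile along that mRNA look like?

I start with what the biology would give. Dap2's signal anchor lies near the N-terminus, and the exit tunnel hides roughly 30 to 40 residues. If the complexes survived, I would expect little enrichment at first, then a rise at roughly codons 60 to 90, sustained for as long as SRP stays bound.

But the digestion is 16 hours at 37 °C, whereas footprinting with this sort of RNase I dose normally takes an hour or less, at room temperature or in the cold. SRP is itself built on an RNA, scR1, with exposed regions that RNase I can cut. Srp54 does contact the signal anchor and ribosome directly, so it might tolerate a few nicks. Overnight, though, I expect extensive scaffold destruction, with ample time for dissociation and proteolysis in a warm crude lysate. Ribosomal RNA and the footprints will suffer too. Cycloheximide does not protect against this, and Superase-In arrives after the damage.

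Would dividing by total footprints cancel the loss? Both samples see the same digestion, but a total footprint only needs its ribosome to survive, while a captured footprint also needs Srp54-GFP to remain attached. That extra loss falls entirely on the numerator. The beads could still collect plenty of free Srp54-GFP, and the untagged control would only define the background to which the signal had fallen.

So I expect a low-yield, noisy, largely flat profile near the untagged control, with the rise after signal-anchor emergence greatly weakened or absent despite high occupancy in the cells. I would not read that as a lack of SRP binding. I would titrate a much shorter digestion, starting around 30 to 60 minutes at 4 °C, and capture promptly in the cold. Before sequencing, I would check for intact 80S monosomes with Srp54-GFP and scR1 still co-sedimenting.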